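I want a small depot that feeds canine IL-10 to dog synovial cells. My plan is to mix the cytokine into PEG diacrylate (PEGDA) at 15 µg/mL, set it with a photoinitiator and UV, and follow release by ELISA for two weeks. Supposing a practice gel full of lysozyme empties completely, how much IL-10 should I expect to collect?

Possibly very little. Similarly dilute TGF-β1 and IL-4, cured into 4 kDa PEGDA with Irgacure 2959, give under 2% detectable release into PBS, probably partly through radical damage. Concentrated lysozyme leaving 575 Da PEGDA completely gives no warning of that. For IL-10 this is a risk I need to check, so I'll pilot it at 15 µg/mL, measure activity, and test for curing and handling losses separately. If the cure or gel looks responsible, I'll try soaking IL-10 into cured, washed blanks and compare both loading routes in one medium.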